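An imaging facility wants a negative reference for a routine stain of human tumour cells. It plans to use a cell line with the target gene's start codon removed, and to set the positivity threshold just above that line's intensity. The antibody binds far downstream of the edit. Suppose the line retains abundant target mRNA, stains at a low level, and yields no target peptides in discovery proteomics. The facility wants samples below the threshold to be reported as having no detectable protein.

**1. Why might this threshold mislead?**

The reference may contain the target. In mice, start-site mutants whose mRNA survives can make a little protein, as is known for Ki-67. That is a risk to test in this human line. If it applies, the threshold would classify real, weak expression as negative. Missing peptides do not prove absence.

**2. How can the facility investigate the low signal?**

It should treat edited and unedited cells with two independent siRNAs and a control siRNA, confirm knockdown, allow for protein turnover, and image identically. A decrease with both siRNAs indicates residual protein. Signal that remains while unedited cells clear is probably background, and poor knockdown leaves the question open. Omitting the primary antibody cannot answer it, because cross-reactions disappear too.

**3. What should set the threshold?**

A report of no detectable protein needs an independent null, checked at the locus and verified to lack transcript and protein. The facility should stain it alongside both lines, set the threshold from the null, and accept the start-codon line as a negative reference only if the two match.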